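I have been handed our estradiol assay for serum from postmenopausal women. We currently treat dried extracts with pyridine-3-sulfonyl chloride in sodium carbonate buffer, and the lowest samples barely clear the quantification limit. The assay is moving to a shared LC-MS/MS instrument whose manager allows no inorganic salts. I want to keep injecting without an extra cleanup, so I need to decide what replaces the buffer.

I should use quinuclidine free base in acetonitrile, supplying enough to neutralize the released HCl. It should give about as much derivative as carbonate. My reflex would have been DMAP, which works with the activated aryl fluoride MPDNP-F, but each reagent needs its own choice of base. DMAP would cost me roughly a third of the product with dansyl chloride and over half with my reagent, more than doubling my quantification limit. The evidence is limited, so I will check absolute product areas against carbonate, using equal estradiol amounts and desalting both sets identically.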